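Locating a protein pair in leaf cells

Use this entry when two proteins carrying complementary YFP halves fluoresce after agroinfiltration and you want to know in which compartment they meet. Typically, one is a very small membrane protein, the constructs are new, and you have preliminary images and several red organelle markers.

1. Image both fragment assignments against every marker. This matters most, because either fragment can obstruct targeting, and two bright pairings can show different organelles. Neither brightness nor tag size identifies the faithful one. Three red markers require six mixes, plus negative and single-fluorophore controls.
2. Start three strains at OD600 0.1 each, image live on day three, and then titrate. Excess protein can add locations or aggregate, at thresholds that vary by construct.
3. Score each pairing separately, since pooling hides disagreement. Use Pearson and thresholded Manders coefficients with Costes randomization in about ten regions, across three experiments.
4. Retag the small protein at its other end, which may change its destination. Add ER and Golgi markers for unexplained signal.
5. Image each protein alone with a complete fluorophore. Sites that require the partner suggest recruitment or trapping by irreversible YFP assembly.
6. Report all configurations, since one cannot exclude an organelle. If they conflict, mutate the suspected signal while tagging the opposite end. Losing the same compartment supports masking. Seek confirmation by immunolocalizing untagged protein.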